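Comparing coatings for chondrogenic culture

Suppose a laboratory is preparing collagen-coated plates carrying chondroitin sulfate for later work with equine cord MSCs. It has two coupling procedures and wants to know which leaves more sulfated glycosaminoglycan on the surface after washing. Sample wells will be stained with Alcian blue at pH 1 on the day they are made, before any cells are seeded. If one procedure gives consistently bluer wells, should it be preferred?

Overall blueness is an appropriate readout here. It becomes misleading when a stained cell layer is used to predict cartilage formation: equine cord matrix and cord blood MSC monolayers look similarly blue, although only the latter cells build abundant matrix in 3D. These wells contain no cells, and the question concerns the amount of chondroitin sulfate on a surface. That is the very substance the dye binds, so the ordinary comparison applies.

1. Prepare replicate wells by each coupling procedure, with the same area, collagen load and starting amount of chondroitin sulfate. Include the usual blanks, treated identically but without chondroitin sulfate.
2. Wash all wells on the same schedule to remove uncoupled material.
3. Cover each with an equal volume of 1% Alcian blue in 0.1 M hydrochloric acid and stain for 30 minutes at room temperature. At this acidity, sulfate groups remain charged and bind the cationic dye, whereas carboxyl groups are largely uncharged.
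4. Rinse with 0.1 M hydrochloric acid until the washes are clear, and then rinse briefly with water.
5. Compare the wells against a white background. To obtain a number, extract the dye in equal volumes of 6 M guanidine hydrochloride and read absorbance near 620 nm.
6. Subtract the matching blank from each reading and average the replicates for each procedure.

A higher corrected absorbance indicates more sulfated glycosaminoglycan retained on the surface. The laboratory should adopt the procedure that gives the consistently bluer wells and use it to coat its plates.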